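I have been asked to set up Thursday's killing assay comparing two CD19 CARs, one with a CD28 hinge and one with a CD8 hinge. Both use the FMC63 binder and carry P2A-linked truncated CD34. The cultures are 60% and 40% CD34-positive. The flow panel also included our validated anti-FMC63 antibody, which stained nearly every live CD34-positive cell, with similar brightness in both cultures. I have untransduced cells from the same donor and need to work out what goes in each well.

The anti-FMC63 stain is the useful detail here, because it measures the receptor itself on intact cells.

Matching on CD34 would worry me if CD34 were my only evidence, as can happen with a peptide binder that nothing stains. P2A yields two separate proteins, and the marker can accumulate while the CAR does not. An expression failure could then pass for a poor hinge, so I would want an anti-CD3ζ western blot before mixing anything.

Here I already know that the marked cells display CAR, at similar levels for both designs. A blot measures total protein and would tell me less about the surface than I know now. I will go ahead with ordinary matching.

I will mix two parts of the 60% culture with one part untransduced cells, bringing it to 40%. For 20,000 targets at an effector-to-target ratio of 1:1, each well needs 20,000 CD34-positive cells, or 50,000 total T cells from either preparation. Control wells get 50,000 untransduced cells, and the other ratios scale from there.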